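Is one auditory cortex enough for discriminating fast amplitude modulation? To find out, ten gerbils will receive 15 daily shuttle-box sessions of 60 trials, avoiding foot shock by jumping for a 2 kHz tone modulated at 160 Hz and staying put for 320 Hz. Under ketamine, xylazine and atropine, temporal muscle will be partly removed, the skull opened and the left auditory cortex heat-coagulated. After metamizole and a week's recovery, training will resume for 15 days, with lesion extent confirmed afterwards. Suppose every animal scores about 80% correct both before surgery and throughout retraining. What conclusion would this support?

Heat coagulation permanently destroys the treated cortex, so whatever an animal can still do must be supported by the remaining system. Each ear projects to both hemispheres, which means the right auditory cortex and the subcortical pathways still receive the sounds after a left lesion.

With complete lesions confirmed, the result supports the conclusion that trained gerbils can discriminate 160 from 320 Hz modulation with only the right auditory cortex intact. Always jumping or always staying would give about 50% with equally frequent stimuli, so 80% reflects real discrimination.

Could retraining have concealed a loss? That would require an initial drop followed by improvement, whereas these animals score 80% from the first postoperative session. The absence of sham surgery is also harmless here, since there is no deficit to attribute to anaesthesia or muscle removal.

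Whether the task needs any auditory cortex is a separate question, requiring bilateral lesions. For this learned discrimination, tested from a week after surgery, the left auditory cortex is dispensable and one is enough.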